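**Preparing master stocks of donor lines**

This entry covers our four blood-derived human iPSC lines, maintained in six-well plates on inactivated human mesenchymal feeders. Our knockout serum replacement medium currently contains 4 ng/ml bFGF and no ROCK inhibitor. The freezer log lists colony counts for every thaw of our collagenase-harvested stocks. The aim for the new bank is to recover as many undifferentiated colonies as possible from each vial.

The feeders are human mesenchymal cells, which changes two familiar rules: added bFGF hinders single-cell recovery, and preserving clumps can cost colonies.

1. Withdraw bFGF several passages ahead so the cultures adapt. Our dose can cut single-cell colony formation by half or more, even in unfrozen embryonic lines.
2. Rinse with PBS and apply 1 ml of Accutase per well at 37°C, initially trying nine minutes. Full dispersal supplies many more potential founders than collagenase does.
3. Pipette gently, add 4 ml of medium and strain to remove aggregates. Count, then centrifuge at 200 × g for five minutes.
4. Freeze by our DMSO procedure at one well per vial, which keeps yields comparable.
5. Recover on fresh mesenchymal feeders with bFGF omitted throughout, because brief omission rescues only partly.
6. Pilot this against our old harvest before banking, as the supporting evidence is sparse. Average undifferentiated, alkaline phosphatase-positive colonies across triplicates on day 12 and divide by the harvested-well fraction seeded.
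7. Confirm karyotype and pluripotency markers, because single-cell handling can enrich abnormal clones.

This entry does not cover mouse feeders or feeder-free cultures.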